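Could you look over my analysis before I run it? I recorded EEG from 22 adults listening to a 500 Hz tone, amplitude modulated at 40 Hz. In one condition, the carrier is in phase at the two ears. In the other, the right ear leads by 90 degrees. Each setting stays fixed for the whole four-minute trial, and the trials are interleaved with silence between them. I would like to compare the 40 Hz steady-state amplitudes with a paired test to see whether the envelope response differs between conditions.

Your paired comparison is appropriate. It would need more care if the interaural phase switched back and forth periodically. Such switching evokes its own nonsinusoidal response, and when the switches fall regularly at envelope minima, one of its harmonics lands exactly on the modulation frequency. That can inflate a 40 Hz peak, which is a reason to prefer modulation near 80 Hz in those designs.

Your phase stays fixed throughout each trial. There is no switching response to contribute harmonics, so you can keep 40 Hz and proceed as planned.

1. Cut the recordings into epochs containing whole numbers of modulation cycles, such as two seconds.
2. Apply the same artifact rejection rule to both conditions.
3. Average the complex spectra for each listener and condition, and then take the magnitude at 40 Hz.
4. Check that neighboring noise bins and retained epoch counts are comparable.
5. Run the paired test, and report the mean difference with its confidence interval.

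If the noise is comparable, you can read a reliable difference as a change in the envelope response.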